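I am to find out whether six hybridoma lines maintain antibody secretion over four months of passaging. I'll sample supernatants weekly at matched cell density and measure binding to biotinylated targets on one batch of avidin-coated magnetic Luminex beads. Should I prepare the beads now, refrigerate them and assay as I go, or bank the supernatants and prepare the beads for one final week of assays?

Either way something has to wait, and calling a preparation finished doesn't make it inert. I remember that the polymerase Dpo4 keeps working after its reaction is cooled, turning spare primers into duplexes during the very step meant to destroy them.

Antibodies generally keep well in frozen supernatant. Under the first option, though, the target proteins would spend four months in liquid, ageing in step with passage number. Weeks at 4°C can change bead signals, particularly with biotinylated antigens, probably because the proteins are unstable. The direction depends on the antigen. A downward drift could make me discard a good line, while an upward one could hide a failing line.

I'll bank the supernatants and assay them together. Repeats could still stretch over weeks, so I'll also freeze single-run bead aliquots at −80°C immediately after loading and blocking, since these beads tolerate one freeze-thaw in ordinary storage buffer. Each plate needs about 60,000 per region. My targets still need verifying, so after 24 hours I'll titrate positive supernatants in triplicate on thawed and refrigerated beads, looking for variation below about 10%. Any target that fails will be coupled fresh, and no thawed aliquot will go back into the freezer.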